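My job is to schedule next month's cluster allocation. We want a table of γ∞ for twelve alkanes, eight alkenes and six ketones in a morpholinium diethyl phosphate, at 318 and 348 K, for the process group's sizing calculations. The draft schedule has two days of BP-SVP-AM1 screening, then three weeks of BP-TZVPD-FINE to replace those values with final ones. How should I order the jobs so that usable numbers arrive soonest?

The schedule treats expense as a ladder of accuracy, with each rung overwriting the last. That only works if the thing being refined is the main source of error. Otherwise a dearer calculation can be just as biased, or more so, in a new direction. That is probably the position with COSMO-RS, whose interaction model stays approximate however good the quantum chemistry is.

Twenty of my solutes are hydrocarbons. For this anion, FINE can come out about tenfold high on alkanes, worst for long chains, and four- to sixfold high on alkenes. I could spend three weeks replacing tolerable numbers with ones that make these compounds look far too insoluble. The ranking would still look fine, so nobody would notice.

I will treat BP-SVP-AM1 as a candidate for the final table. It is typically closest for hydrocarbons, though on the low side, and BP-TZVP is lower again. FINE earns its cost on ketones, alcohols and ethers. Experience elsewhere is mixed, so the first jobs will be a check: the ions and a few solutes from each family with measured values in a diethyl phosphate, at all three levels. Each family gets the level with the lowest root mean square of ln(predicted/measured). If the pattern holds, the hydrocarbons go out in week one, marked as uncertain about twofold, and only the remaining ketones queue for FINE.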